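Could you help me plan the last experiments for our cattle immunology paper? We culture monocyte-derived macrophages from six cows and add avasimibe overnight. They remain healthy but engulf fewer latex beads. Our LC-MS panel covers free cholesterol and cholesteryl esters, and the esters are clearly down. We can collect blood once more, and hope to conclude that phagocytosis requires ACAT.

Use that blood to separate two explanations. Besides blocking ACAT, avasimibe reduces glucosylceramide synthase activity in activated human CD4+ T cells, moving membrane ceramide up and hexosylceramide down about as far as the synthase inhibitor D-PDMP does. Your entire uptake defect could arise that way while esters still fall. Support for this is narrow, so it needs checking in bovine macrophages.

1. Split each cow's cells among vehicle, avasimibe, pactimibe and eliglustat. Pactimibe inhibits ACAT while sparing the synthase, and eliglustat selectively inhibits the synthase. Pick non-toxic doses, with similar ester loss for both ACAT drugs.
2. Extend your panel to plasma membrane hexosylceramide and ceramide. Express hexosylceramide/ceramide relative to the same animal's vehicle value. A consistent drop suggests synthase suppression, even without a ceramide rise.
3. Repeat bead uptake in all four arms. Favour ACAT if pactimibe impairs it without disturbing sphingolipids and eliglustat does nothing. Favour the synthase if eliglustat impairs it and pactimibe does not. If both do, allow for two contributions.

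D-PDMP can benchmark the lipid changes, but its own off-target actions make matching uptake results inconclusive.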